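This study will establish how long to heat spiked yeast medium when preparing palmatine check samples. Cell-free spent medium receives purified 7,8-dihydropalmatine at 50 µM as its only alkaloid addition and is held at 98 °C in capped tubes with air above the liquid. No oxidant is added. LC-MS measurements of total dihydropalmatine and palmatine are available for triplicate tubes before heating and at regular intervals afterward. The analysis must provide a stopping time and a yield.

The starting compound is already a dihydro form, one two-electron oxidation away from palmatine. Product can lag far behind substrate loss when a tetrahydro compound is heated, probably because material waits at the dihydro stage. Here that stage is itself being measured, and no further intermediate oxidation level separates it from product.

We will therefore use the ordinary endpoint, the first sample in which dihydropalmatine is essentially gone. Yield will be the molar increase in palmatine divided by starting dihydropalmatine. Any deficit will be reported as loss, without extended heating.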